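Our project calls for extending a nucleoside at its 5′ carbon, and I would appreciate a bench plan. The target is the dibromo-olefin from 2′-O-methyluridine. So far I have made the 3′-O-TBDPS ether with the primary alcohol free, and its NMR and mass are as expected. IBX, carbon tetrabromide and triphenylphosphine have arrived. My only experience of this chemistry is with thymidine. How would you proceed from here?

Hold off on oxidizing that alcohol, because its uracil needs an N3 benzoyl first. Without one, the thymidine conditions give hardly any olefin and leave a very polar substance that cannot be pushed onward. The methoxy group may favor a sugar shape that lets the base react with the aldehyde. That explanation is only a proposal, but protection is a better use of your material than adjusting equivalents.

1. Cover the 5′-hydroxyl using dimethoxytrityl chloride in pyridine. If you skip this, benzoyl chloride will esterify it.
2. Stir the tritylated compound with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine. Work up after 3–4 hours at room temperature.
3. Release the alcohol with 3% trichloroacetic acid in dichloromethane, including triethylsilane (3 equivalents). After an hour, wash with bicarbonate and purify on silica.
4. Take NMR spectra. Continue only if there is no imide NH and you find the benzoyl carbon signal near 168–170 ppm.
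5. Starting with a pilot portion, oxidize with IBX (2.5 equivalents) in acetonitrile for two hours, keeping the 85 °C bath behind a shield. Chill the suspension, filter it and coevaporate the filtrate with dry acetonitrile.
6. Give CBr₄ (2 equivalents) and PPh₃ (4 equivalents) half an hour together in dichloromethane at 0 °C. Drip in the unpurified aldehyde, then stir at room temperature for two hours.
7. Follow an aqueous workup with cold ether to drop out phosphine oxide, and finish with a hexane and ethyl acetate column.

Your product should show a doublet near 6.25 ppm in CDCl₃, with J around 9 Hz, and a 1:2:1 isotope pattern. A mostly polar pilot is your cue to check that the benzoyl stayed on.

Expect about 35% from the tritylated intermediate. Each millimole of olefin therefore takes nearly three of that intermediate, before allowing for tritylation losses and the pilot.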